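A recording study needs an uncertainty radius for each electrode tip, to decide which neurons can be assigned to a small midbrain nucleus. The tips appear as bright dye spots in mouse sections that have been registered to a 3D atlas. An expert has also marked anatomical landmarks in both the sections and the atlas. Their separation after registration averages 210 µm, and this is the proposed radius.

Start with how each separation arises. The expert seeks atlas landmark a, whose true section position is s, and marks h. Write G for the true mapping into the atlas and T for the estimate. Adding and subtracting G(h) gives

T(h) − a = [T(h) − G(h)] + [G(h) − a].

The first bracket is registration error, which also displaces the tips. The second is her error in finding anatomy, which does not. It can be several times larger, so the proposed radius could exclude well-placed neurons. Averaging repeated marks reduces her scatter but preserves her bias.

Separating the brackets requires G, which is unknown for real tissue. We therefore construct it by reslicing the atlas at a realistic angle and spacing, altering the contrast, and applying recorded shifts, rotations and warps. Register that stack with unchanged settings, and have her mark the unregistered slices blind, choosing sections herself.

Report |G(h) − a| for the annotator, |T(s) − G(s)| for the algorithm and |T(h) − a| for both together. The algorithm's distribution gives an optimistic estimate of registration's contribution to the radius. Allow extra for tears, individual anatomy and locating the dye spot. Do not simply subtract her error from 210 µm, because the brackets add as vectors and the conditions differ.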